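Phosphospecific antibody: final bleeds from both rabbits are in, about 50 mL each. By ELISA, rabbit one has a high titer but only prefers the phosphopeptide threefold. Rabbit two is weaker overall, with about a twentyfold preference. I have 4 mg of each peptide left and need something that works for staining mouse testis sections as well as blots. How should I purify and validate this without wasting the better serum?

I'd make rabbit two your main antibody, but pilot 5 mL from each. Rabbit one may yield plenty of specific antibody after depletion. Freeze the rest in aliquots.

- Couple 1 mg of each peptide to 1 mL of resin per rabbit (SulfoLink if there is a free cysteine). That leaves 2 mg of each for validation.
- Dilute clarified serum 1:1 in TBS and pass it over the nonphosphopeptide column, regenerating and repeating until ELISA reactivity to that peptide nears background.
- Bind the flow-through to the phosphopeptide column at 4 °C, with 20 mM NaF and 1 mM vanadate against serum phosphatases. Wash with 0.5 M NaCl in TBS.
- Elute with 0.1 M glycine, pH 2.5, into one-tenth volume of 1 M Tris, pH 8.5, then dialyze. If recovery is poor, try 0.1 M triethylamine, pH 11.5. Keep every flow-through.

Start blots at 0.5 µg/mL in BSA/TBST. The band should disappear with lambda phosphatase and in a phosphosite mutant.

For testis, fix promptly and try citrate retrieval with 1 to 5 µg/mL antibody. Staining should disappear with phosphatase or phosphopeptide competition but survive nonphosphopeptide competition. Include nonimmune IgG, since acrosomes and Leydig cells often stain nonspecifically, and knockout tissue if available.

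Scale up whichever performs best on sections, reusing its columns in batches.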